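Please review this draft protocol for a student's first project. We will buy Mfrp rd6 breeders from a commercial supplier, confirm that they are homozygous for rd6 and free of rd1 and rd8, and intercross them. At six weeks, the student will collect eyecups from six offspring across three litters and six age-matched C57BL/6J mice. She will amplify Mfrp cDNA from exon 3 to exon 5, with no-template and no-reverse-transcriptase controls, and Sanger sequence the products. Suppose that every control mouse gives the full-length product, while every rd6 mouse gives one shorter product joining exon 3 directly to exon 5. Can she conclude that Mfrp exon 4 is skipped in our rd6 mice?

The main question is whether anything between the mouse and the sequence trace could create an exon 3–5 junction that was not in the RNA.

Starting with the animals, confirmed homozygous breeders will give homozygous offspring, and you have excluded rd1 and rd8. Other background differences from C57BL/6J could matter for a subtle phenotype, but they do not affect whether this junction exists in your mice. Eyecups contain the retinal pigment epithelium, where Mfrp is expressed. Photoreceptor loss or uneven dissection could change the yield of RNA, but would not remove an exon from it.

Genomic DNA carried through the extraction would retain the introns and give a longer product, and the no-reverse-transcriptase control covers it. Stray amplicon should show up in the no-template control and would hardly sort by genotype across twelve mice. Reverse transcriptase can occasionally jump across structured RNA, but a jump landing exactly on the splice boundaries in every mutant and no control is not a credible explanation.

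PCR does favour shorter products, and transcripts that retain an intron or are rapidly degraded could be under-represented. That would matter if she claimed that every Mfrp transcript lacks exon 4, or tried to give a percentage. It cannot undermine the presence of the skipped form, and the controls show that the full-length product amplifies readily. Sequencing then establishes that the shorter band is Mfrp with precisely that exon missing. The result also fits the known rd6 lesion, a small deletion at the splice donor following exon 4.

So yes, with those results and clean negative controls, she can conclude that exon 4 is skipped in your rd6 mice. I see no appreciable risk of that being an artefact, and the protocol can go ahead as written.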